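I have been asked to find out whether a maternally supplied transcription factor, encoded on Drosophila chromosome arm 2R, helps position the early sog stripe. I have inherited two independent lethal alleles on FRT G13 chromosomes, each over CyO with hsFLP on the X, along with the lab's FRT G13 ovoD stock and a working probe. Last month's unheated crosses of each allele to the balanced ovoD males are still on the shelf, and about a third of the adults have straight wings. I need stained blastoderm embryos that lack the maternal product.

The usual route is to make germline clones over ovoD, and its weakness is that the mutant/ovoD mothers have to survive. With grainyhead (grh) they do not, probably because the common 2R ovoD transgene disrupts grh, although that is inferred rather than mapped. In that case I would have to make clones over an FRT GFP chromosome and hand-pick nonfluorescent embryos.

My gene is on the same arm, so could that happen here? The vials on the shelf answer this. Two balanced stocks should give one-third non-balancer adults, and lethality would leave essentially none. Both my alleles give the full third. I will therefore use ovoD, which blocks egg production by nonrecombinant germlines and spares me the sorting.

1. I will cross hsFLP; FRT G13 mutant/CyO virgins to the ovoD males, keeping the two alleles separate.
2. I will heat-shock the larvae at 37°C for one to two hours on two consecutive days, leaving a few vials unheated.
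3. I will collect straight-winged virgins. Those from unheated vials should lay essentially no eggs, which will confirm that the selection works.
4. I will mate some heat-shocked females to wild-type males to test maternal loss alone. The rest will get mutant/CyO, ftz-lacZ males, so that half their embryos also lack zygotic function.
5. I will fix timed collections alongside wild-type controls and probe for sog and lacZ together.
6. I will check that about half the suitably staged embryos from balancer fathers show lacZ stripes before I use the marker to assign genotypes.
7. I will compare closely staged embryos and record the whole range of sog patterns. Fathers carrying a deficiency will help test for second-site effects, and agreement between the two alleles will argue against a linked maternal-effect mutation.

I have all the stocks needed for the first cross, so I can start collecting virgins tomorrow.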